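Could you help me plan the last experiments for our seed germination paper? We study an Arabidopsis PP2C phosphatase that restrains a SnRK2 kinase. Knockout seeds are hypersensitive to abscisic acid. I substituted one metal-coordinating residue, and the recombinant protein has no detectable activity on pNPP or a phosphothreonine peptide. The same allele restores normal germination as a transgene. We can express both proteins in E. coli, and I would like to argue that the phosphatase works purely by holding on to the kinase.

Your argument depends on the mutant being unable to dephosphorylate the SnRK2, so measure that first. A metal-site mutant can look dead on both pNPP and peptides while still clearing phosphate from its protein partner. The evidence for this is narrow and comes from the PHP family, so I cannot predict your PP2C's behavior. However, any remaining activity on the kinase could explain your rescue.

1. Make several independent active-site mutants. In a PHP enzyme I would choose the catalytic arginine of motif III, but you should choose from the PP2C mechanism. Check that they still bind the kinase.

2. Purify the SnRK2 from E. coli and confirm that its activation loop is phosphorylated. Remove any ATP so that it cannot replace lost phosphate.

3. Try 5 µg of each protein in 50 µl for two hours. Use wild type to optimize pH, temperature, and magnesium or manganese. Plenty of enzyme and time will help expose weak activity.

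4. Assay all mutants, including your current one, with wild-type, no-phosphatase, and EDTA controls. Blot for the activation-loop phosphosite and total kinase.

5. Divide each lane's phosphosite-to-kinase ratio by that of the no-phosphatase lane. This is the deciding measurement, and a mutant qualifies only if it remains near one after long incubation. If one matches wild type, shorten the reaction and dilute the enzyme before saying anything about its rate.

6. Put wild type and a qualifying mutant into the knockout. Check folding, protein levels, and kinase phosphorylation in the plants, then score germination.

If the qualifying mutant rescues while the kinase stays hyperphosphorylated, you can argue for a noncatalytic role. If it fails, germination control probably requires catalysis. Should your original allele turn out to act on the kinase, report only that the substituted residue is dispensable for rescue.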